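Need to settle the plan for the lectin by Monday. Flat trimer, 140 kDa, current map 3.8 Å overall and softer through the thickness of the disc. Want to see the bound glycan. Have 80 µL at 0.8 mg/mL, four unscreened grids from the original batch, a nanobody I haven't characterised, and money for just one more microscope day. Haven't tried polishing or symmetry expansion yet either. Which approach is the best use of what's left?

I'd spend the day collecting at 30 to 40° tilt on your existing grids. Softness through the disc suggests missing side views, which neither polishing nor symmetry expansion can supply. Skip the nanobody, since it may block the glycan site and might not change the orientation.

Before Monday, check the orientation plot and directional FSC, then polish and refine CTF. Follow with C3 expansion, classification without alignment around one binding site, and local refinement in C1. If side views prove plentiful, flexibility or partial occupancy is likelier, and this processing may be enough.

Before the session, use about 25 µL to freeze six to eight new grids, half with 0.01 to 0.03% fluorinated octyl maltoside and half on graphene oxide or thin carbon, diluting to about 0.1 mg/mL for the supports. If the glycan is a free ligand, add it to at least ten times Kd, often several millimolar, because weak binding is common. If the original grids had much less, make saturated ones for tilting too.

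Give screening two hours. If live 2D shows side views on a new grid, collect there. Otherwise, tilt your thinnest good grid at 50 to 60 e/Å², use patch CTF, and merge with the old data as a separate optics group. Aim for about 3 Å, and expect only the sugars touching the protein to be ordered.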